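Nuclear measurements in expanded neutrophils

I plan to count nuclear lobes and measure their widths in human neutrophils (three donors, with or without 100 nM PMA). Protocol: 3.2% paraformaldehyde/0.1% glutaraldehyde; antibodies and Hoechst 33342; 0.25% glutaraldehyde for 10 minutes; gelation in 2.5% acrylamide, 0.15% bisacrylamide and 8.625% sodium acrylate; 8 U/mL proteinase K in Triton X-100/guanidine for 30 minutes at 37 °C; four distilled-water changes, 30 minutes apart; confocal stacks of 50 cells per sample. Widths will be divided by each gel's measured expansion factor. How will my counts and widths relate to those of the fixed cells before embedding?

Dividing by one expansion factor assumes that the nucleus swells equally in every direction, along with the gel. If fixed material resisted that swelling, lobes could stretch or tear, so the thing to weigh is whether your digestion softens the cells enough.

It should. Serious distortion mainly arises in thick or tough specimens, such as collagen-rich tissue or cells with walls. Neutrophils are single cells a few micrometres thick, which proteinase K reaches quickly, and Triton and guanidine help it cut their proteins. Thirty minutes is reasonable for such a sample. The brief glutaraldehyde step anchors the labels, your gel is a standard formulation, and four water changes should bring it close to its full, roughly fourfold expansion. Remaining distortion should be roughly a few percent, or about 0.1 µm on a 3 µm lobe. That is smaller than the ordinary variation between lobes. Slightly uneven stretching also cannot create or remove a lobe, since that would take tearing or gross deformation. Extracellular traps released after PMA are more delicate, but those strands are not what you are measuring.

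Your lobe counts should therefore match those of the fixed cells, and your corrected widths should closely reproduce their widths before embedding. For example, a lobe measuring 12 µm in a gel that expanded 4.0-fold was about 3 µm wide. Using each gel's own factor takes care of differences in swelling between samples. Effective lateral resolution will improve to roughly 70 nm, so closely packed lobes will be easier to distinguish and their edges easier to place.

Expect mostly three to five lobes in untreated cells. Depending on the length of stimulation, PMA-treated cells should show fewer, broader lobes or a single decondensed mass, reflecting changes already present at fixation.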